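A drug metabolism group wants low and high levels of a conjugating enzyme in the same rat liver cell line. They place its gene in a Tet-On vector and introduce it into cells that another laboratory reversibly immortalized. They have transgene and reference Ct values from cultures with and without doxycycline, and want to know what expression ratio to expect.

Transcript abundance reflects every activator that reaches the promoter. Let b be basal expression and R the contribution of doxycycline-bound rtTA. Considering only the vector gives a ratio of (b + R)/b, commonly about 10 to 100.

Now suppose immortalization left the Tet-Off activator tTA in the host. It binds the same operators, contributes T without doxycycline, and lets go when the drug arrives. The ratio becomes (b + R)/(b + T). When both activators greatly exceed basal activity, this approaches R/T. Comparable activators therefore give a ratio near one, with high expression throughout.

Because each PCR cycle approximately doubles the product, relative abundance is 2^(−ΔCt), where ΔCt is transgene Ct minus reference Ct. The measured ratio is thus 2^(untreated ΔCt − treated ΔCt). Division discards the baseline, so inspect untreated ΔCt to distinguish two active cultures from two silent ones.

Whether T exists in this rat line must be established. Read its derivation and test parental cells with an rtTA-free Tet-responsive reporter. Strong signal suppressed by doxycycline means the low-enzyme condition requires another switch or host.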